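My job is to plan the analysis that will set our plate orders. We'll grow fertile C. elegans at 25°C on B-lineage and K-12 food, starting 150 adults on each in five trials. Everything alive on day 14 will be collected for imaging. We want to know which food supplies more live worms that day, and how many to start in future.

One count will merge two weeks of deaths, and broad totals can conceal local differences. Measuring whole compartments of a fly's brain likewise overlooks male-enlarged patches that ignore their borders. Diet at 25°C mostly changes deaths before day 10, so later catching up can fool a logrank comparison of lifespan, which needs an early-weighted Wilcoxon test.

That misleads only if the hidden difference is what I'm after, though, and I want the yield on day 14. The curves may well converge, but a worm lost on day 6 and one lost on day 13 are equally unavailable for imaging.

I'll compare the fractions collected, paired by trial, with a confidence interval. Dividing the number we need by the chosen food's fraction will give the starting number.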